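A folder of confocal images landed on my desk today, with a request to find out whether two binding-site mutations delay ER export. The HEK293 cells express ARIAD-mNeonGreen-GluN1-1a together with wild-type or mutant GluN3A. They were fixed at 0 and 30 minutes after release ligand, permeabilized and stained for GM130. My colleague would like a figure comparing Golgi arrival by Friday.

I should go ahead and quantify Golgi enrichment as requested. That readout misleads with GluN1/GluN2A, which reaches the surface without detectably collecting in the Golgi and needs surface staining at 60 minutes. These cells express GluN1/GluN3A, which does collect there at 30 minutes.

For each cell, I'll divide mean mNeonGreen intensity within the GM130 mask by the mean outside it, then compare the increase from time zero between constructs. Since results vary among labs, I'll confirm that our wild type rises before interpreting the mutants.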